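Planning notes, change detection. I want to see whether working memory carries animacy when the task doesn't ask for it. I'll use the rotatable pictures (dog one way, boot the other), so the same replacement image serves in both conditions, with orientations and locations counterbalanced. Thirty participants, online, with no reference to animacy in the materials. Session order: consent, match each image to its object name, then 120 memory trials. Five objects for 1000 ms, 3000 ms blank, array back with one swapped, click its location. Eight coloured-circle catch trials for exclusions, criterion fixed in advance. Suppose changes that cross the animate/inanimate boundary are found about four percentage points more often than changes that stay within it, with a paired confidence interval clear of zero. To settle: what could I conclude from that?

The obvious reading is that memory retains animacy without being asked to. The same replacement pictures serve in both conditions, with orientation and location counterbalanced, so an especially conspicuous picture can't explain the advantage.

Could the naming stage have manufactured it? That would require it to teach the animate/inanimate grouping or make that grouping useful. But matching a picture to "dog" or "boot" involves no sorting by animacy, and the memory task only asks for a location. Naming probably helps people recognise the ambiguous pictures, and may encourage silent labelling, but both conditions get that help. The word changes whether a dog becomes a boot or another animal. For crossing the boundary to help more, people must still draw on what the objects are, which is what I'm testing.

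So the reading holds, and the naming stage stays. I could conclude that, for objects people recognise, working memory carries information about animacy even when the task doesn't request it, giving a modest detection benefit of about four percentage points.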